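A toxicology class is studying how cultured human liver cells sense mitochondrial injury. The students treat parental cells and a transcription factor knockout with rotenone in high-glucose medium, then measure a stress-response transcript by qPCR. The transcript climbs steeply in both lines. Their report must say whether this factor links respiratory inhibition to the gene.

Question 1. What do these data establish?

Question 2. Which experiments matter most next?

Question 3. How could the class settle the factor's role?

Answer 1. A hasty report would dismiss the factor as a respiratory relay, when the data show only that induction by rotenone largely survives its loss. Rotenone inhibits Complex I, but it can also disturb microtubules. If a second activity drives most of the transcription, losing a true relay will barely show. Cyanide hides the relay Rtg3 in this way in *Candida albicans*. That precedent comes from one fungus, so these cells need their own controls.

Answer 2. Two experiments should precede any search for redundant factors.

First, treat both lines with other inhibitors, such as piericidin A and antimycin A, at doses just sufficient to block oxygen consumption. Use galactose medium so that the cells depend on respiration, and take a time course while they remain viable. For each compound, calculate (knockout treated − knockout vehicle)/(parental treated − parental vehicle) from linear values with a shared calibrator. Low retention across the other inhibitors implicates the factor, even if retention with rotenone stays high.

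Second, add rotenone to cells lacking Complex I, alongside parental cells in a medium that supports both. Compare each line with its own vehicle control, since the defect may already raise the transcript. Induction caused by inhibiting Complex I should disappear. Induction that persists reveals another route.

Answer 3. If a second route appears, the class should use chromatin immunoprecipitation to see whether rotenone still recruits the factor to the promoter. They should then identify and remove the regulator of the rotenone-specific route and retest their knockout in that background. A further drop exposes the hidden contribution. Removing two members of the respiratory branch would leave the mask in place.

If the inhibitors instead agree and losing Complex I abolishes the rotenone response, the class can reasonably call the factor dispensable under those conditions.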